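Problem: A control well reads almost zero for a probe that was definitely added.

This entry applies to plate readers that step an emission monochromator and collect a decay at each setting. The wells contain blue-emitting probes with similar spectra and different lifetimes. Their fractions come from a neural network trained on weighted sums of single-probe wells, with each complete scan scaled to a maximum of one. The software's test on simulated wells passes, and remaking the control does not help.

Likely cause: Scaling a scan as a whole leaves its spectral outline available to the network. Small departures from the reference outlines are then credited to whichever probe they resemble, at another probe's expense. Simulated wells inherit the reference outlines, so they still pass. Changing the architecture or fitting the full scan linearly leaves the mismatch in place.

Remedy: Remove the outline from the inputs.

1. Rebuild the training sums from blank-subtracted references, retaining their brightness per unit concentration.
2. Exclude faint wavelengths where fitted lifetimes become erratic between replicate wells. Keep this exclusion fixed.
3. Make the essential change by dividing the decay at each retained wavelength by its own peak, so that all begin near one.
4. Retrain, and apply steps 2 and 3 to measured wells too.

Verification: This fix is not widely validated, so run several known mixtures through the old and new models. Confirm that references and samples share a solvent, including DMSO content. Retain the outline if your probes differ clearly in colour or barely in lifetime.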